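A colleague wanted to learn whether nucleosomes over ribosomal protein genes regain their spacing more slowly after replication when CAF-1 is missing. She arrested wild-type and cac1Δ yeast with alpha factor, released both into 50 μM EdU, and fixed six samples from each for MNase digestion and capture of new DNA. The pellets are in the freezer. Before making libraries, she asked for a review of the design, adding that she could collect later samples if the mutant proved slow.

Most people would start with identical labelling and give a lagging strain extra time. However, this EdU dose can activate the checkpoint and badly disrupt S phase in cac1Δ, which otherwise replicates about on schedule. Later harvests would still contain stressed cells.

She should repeat both strains with density labelling, which leaves DNA chemistry unchanged. Grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. Arrest with alpha factor for 90 minutes, hold for another 60 in light medium with alpha factor, and release at 23°C without EdU. Fix about every five minutes from 33 to 60 minutes, and at 80.

Band the purified MNase fragments in CsCl (1.4 g per gram of Tris-EDTA), then dialyse and sequence the replicated heavy-light and unreplicated heavy-heavy DNA. Once reads are seen to spread similarly from origins in both strains, compare promoter-aligned peaks between fractions and confirm spacing with dinucleosome lengths.

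She will miss DNA younger than about five minutes. Evidence for the EdU sensitivity is only qualitative, and she can check it by following DNA content and checkpoint activation with and without label.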